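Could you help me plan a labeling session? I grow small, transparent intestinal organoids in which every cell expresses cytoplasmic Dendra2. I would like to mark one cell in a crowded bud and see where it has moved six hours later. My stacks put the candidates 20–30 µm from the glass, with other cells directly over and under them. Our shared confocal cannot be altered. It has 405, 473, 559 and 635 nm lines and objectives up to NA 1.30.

Use primed conversion, which needs no added optics here. The 405 nm beam would also mark the overlying and underlying cells. With the NA 1.30 objective, apply 473 nm at 2–4 µW and 635 nm at 1–2 mW simultaneously, measured at the sample. Scan a 4–5 µm circle inside the cell at about 2 µs per pixel for up to a minute. Expect conversion roughly 4–8 µm thick. That estimate comes from gels, so check side views and cell health in spare organoids first.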